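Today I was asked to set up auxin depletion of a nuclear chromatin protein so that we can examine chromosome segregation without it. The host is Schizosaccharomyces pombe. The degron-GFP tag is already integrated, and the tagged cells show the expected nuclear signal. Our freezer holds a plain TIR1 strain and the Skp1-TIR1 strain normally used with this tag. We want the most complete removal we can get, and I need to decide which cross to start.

The customary choice is the fusion, on the grounds that supplying Skp1 on the receptor helps it join the ubiquitin ligase. Is there any reason to distrust that here? There would be in S. cerevisiae, where fusing Skp1 to rice TIR1 can slow degradation severalfold. In that species I would take plain TIR1 for speed and tolerate some loss before induction, keeping the fusion for cases where the starting level mattered more.

But these cells are fission yeast, the organism in which the fusion is known to improve depletion. The budding yeast reversal gives me no grounds to abandon a design established in my own host. I will start the cross with the Skp1-TIR1 strain.

The rest is routine validation. I will confirm the genotype, compare segregation in tagged and untagged cells without auxin, and run a time course at our usual auxin dose alongside a tagged strain with no receptor. Once I know when the background-subtracted nuclear signal bottoms out, I will schedule the segregation samples from that point.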